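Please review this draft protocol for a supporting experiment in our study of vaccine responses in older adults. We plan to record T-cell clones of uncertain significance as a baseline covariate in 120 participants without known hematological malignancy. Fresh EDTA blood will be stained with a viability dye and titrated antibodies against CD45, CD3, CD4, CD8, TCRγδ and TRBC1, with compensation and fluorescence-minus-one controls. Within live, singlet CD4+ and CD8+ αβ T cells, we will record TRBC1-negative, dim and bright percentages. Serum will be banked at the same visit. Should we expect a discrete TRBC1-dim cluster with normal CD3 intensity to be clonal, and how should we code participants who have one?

We are measuring how much anti-TRBC1 antibody binds each cell. Each αβ T cell normally uses either TRBC1 or TRBC2, so polyclonal populations split into bright and negative peaks. A tight cluster between them suggests cells with something in common, and clones, which are frequent in older adults, can look like this.

We can set aside low receptor density because CD3 is normal. Our gates deal with dead cells, doublets and γδ cells, while titration and fresh blood make poor staining unlikely. Spillover should appear in the fluorescence-minus-one control. That control omits the antibody, though, so it cannot tell us what the antibody is binding weakly.

We could have TRBC1 receptors with a less accessible epitope, or TRBC2 receptors that cross-react, since the two differ by very little at that site. Either could reflect one clone's particular receptor, but could also reflect a feature shared by many clones, such as a Vβ segment. How often that happens in healthy older people would be a guess, and we cannot assume that the predictive value of dim staining in suspected lymphoma carries over to them.

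Could we settle it with another stain? Anti-TRBC2 would clarify which constant region is used, but having selected the cells by their TRBC1 staining, we would be partly circular in treating uniform usage as clonality. Our panel also has few independent markers with which to define the cluster. Receptor sequences would answer the question, but banked serum gives us no cells to sort, so any misclassification would be permanent.

A discrete dim cluster may well be clonal, but coding it that way automatically risks putting false positives into our covariate. We should record these participants as "TRBC1-dim, clonality unresolved" and cryopreserve mononuclear cells from the same draw. We can then sort and sequence TCRβ from just those clusters, recoding them as clonal only where one rearrangement dominates.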